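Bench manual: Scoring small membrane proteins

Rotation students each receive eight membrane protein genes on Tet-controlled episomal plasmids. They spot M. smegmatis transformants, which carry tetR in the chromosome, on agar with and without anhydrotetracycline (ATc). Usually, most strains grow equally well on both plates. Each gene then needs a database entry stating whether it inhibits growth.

1. Transform every plasmid and empty vector into TetR-free cells, using equal DNA amounts. Even abundant ATc can leave enough repression to conceal an inhibitor.
2. Check those preparations in uninduced TetR cells, where normal yields establish DNA quality.
3. Divide colonies per microgram by the same host's empty-vector value. Provisionally score TetR-free ratios below 0.01 as positive, since harmless genes can cost tenfold. Check this cutoff against independent repeats.
4. Enter "inhibitory" if either transformation or induction is reproducibly positive, because induction alone can undercount.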